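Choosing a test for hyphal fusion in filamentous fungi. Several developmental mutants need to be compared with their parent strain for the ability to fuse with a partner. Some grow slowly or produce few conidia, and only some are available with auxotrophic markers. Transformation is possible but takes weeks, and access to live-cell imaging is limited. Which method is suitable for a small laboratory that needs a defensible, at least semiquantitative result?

Use a forced heterokaryon test with complementing markers, made semiquantitative by plating known numbers of cells, and confirm the key results by microscopy. For unmarked strains, spontaneous nitrate-nonutilizing (nit) mutants avoid transformation in many species, including Fusarium and Verticillium.

1. Use existing auxotrophies where possible. Otherwise, select fast-growing sectors on medium with 1.5 to 3% potassium chlorate, usually within one to two weeks, and classify them on nitrate, nitrite and hypoxanthine. Pairings of nit1 with NitM complement most reliably. Keep two independent isolates per strain.
2. Derive the tester from the parent, so that vegetative incompatibility cannot mimic a fusion defect.
3. Mix a fixed excess of tester, about a million conidia, with tenfold dilutions of each mutant. For poor conidiators, use filtered mycelial fragments, preparing the parent control the same way.
4. Allow about 12 to 24 hours of contact on a filter on weakly supplemented medium, then transfer to selective minimal medium. Plate each inoculum on supplemented medium to count viable units.
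5. Report heterokaryotic colonies per viable mutant unit, relative to the parent, from three independent experiments. If colonies merge, score the lowest inoculum giving growth in replicate spots. Give slow strains extra time.
6. Include each strain alone to detect reversion, and a known fusion mutant if available. Subculture hyphal tips on selective medium to exclude cross-feeding, or show that partners separated by a membrane fail to complement.

A wild-type partner can mask a defect, so also test mutant against mutant where markers allow. Because the assay measures heterokaryon growth as well as fusion, check defective strains on thin agar under an ordinary phase-contrast or DIC microscope, scoring about 100 hyphal contacts blind per replicate. This is also the fallback for strains that cannot be marked. In Neurospora, crossing in standard auxotrophic markers is usually preferable if the mutants are fertile. Reserve fluorescent transformants for the one or two mutants that need direct proof of cytoplasmic mixing.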